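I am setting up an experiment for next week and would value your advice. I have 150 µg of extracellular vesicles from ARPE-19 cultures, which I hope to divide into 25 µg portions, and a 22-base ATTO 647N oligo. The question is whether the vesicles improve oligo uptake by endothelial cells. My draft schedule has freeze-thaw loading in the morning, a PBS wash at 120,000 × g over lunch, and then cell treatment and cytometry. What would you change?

Cancel the lunchtime run. Portions of a few tens of micrograms risk losing almost their entire oligo signal in one ultracentrifugation, and you could mistake that for failed delivery. Here is what I would do.

1. Freeze-thaw each portion three times with 1 nmol of oligo in 20 µL of DMEM.
2. Deliver all 20 µL, unpurified, to roughly 100,000 cells in 230 µL of medium with vesicle-depleted serum.
3. Treat matching wells with 20 µL of DMEM holding 1 nmol of oligo alone. Both sets now contain 4 µM, so these wells reveal what free oligo contributes. Run untreated and lipofection controls beside them.
4. Rinse and analyze the cells at 4 hours. Take the fluorescence in excess of the oligo-only wells as vesicle-dependent, and note the percentage positive. This does not establish cytosolic delivery.

Because the spin loss has not been widely tested, reserve a portion for capture on aldehyde/sulfate latex beads before and after washing, with an oligo-only bead control. Should free oligo alone make your cells bright, move to a bigger prep and purify it, confirming recovery first.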